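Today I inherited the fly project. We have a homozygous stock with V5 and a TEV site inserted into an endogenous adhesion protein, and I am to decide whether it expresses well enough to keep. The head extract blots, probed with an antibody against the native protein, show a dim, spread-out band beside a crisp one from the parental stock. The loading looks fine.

That spreading bothers me. Even a little tag can blur a band and make normal expression look poor, so remeasuring these images won't settle anything. I need the tag off.

I'll split unheated, SDS-free extracts of both stocks into TEV and mock digests, avoiding alkylating inhibitors. Once V5 is gone from the protein, I'll blot all four conditions together with the native antibody. My estimate will be the tagged mean over the parental mean in the digested lanes, normalized to loading. If it climbs to about one and staining agrees, we keep the stock. If it stays low, the shortfall is probably real.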